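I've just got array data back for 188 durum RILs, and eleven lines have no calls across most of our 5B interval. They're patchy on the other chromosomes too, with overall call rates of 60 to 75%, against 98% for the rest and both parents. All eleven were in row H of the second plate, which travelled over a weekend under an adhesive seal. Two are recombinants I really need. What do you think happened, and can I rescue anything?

Most likely the seal lifted along row H, causing evaporation or leakage, and all eleven lines should be recoverable. Genome-wide dropout argues against a 5B deletion.

1. Ask the provider for arrival volumes and signal intensities. Weak signal suggests too little good DNA, while excess heterozygosity suggests mixing between wells.
2. Exclude the eleven for now, including their successful calls, since errors can mimic crossovers.
3. Re-extract from leaf or a few seedlings per line, or use stock DNA that stayed home.
4. Type both recombinants and the parents with four to six 5B-specific KASP markers spanning and flanking the interval, to confirm the crossovers.
5. If you need genome-wide data, resend at about 50 ng/µL, heat-sealed on dry ice, early in the week. It's worth asking for a free rerun.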